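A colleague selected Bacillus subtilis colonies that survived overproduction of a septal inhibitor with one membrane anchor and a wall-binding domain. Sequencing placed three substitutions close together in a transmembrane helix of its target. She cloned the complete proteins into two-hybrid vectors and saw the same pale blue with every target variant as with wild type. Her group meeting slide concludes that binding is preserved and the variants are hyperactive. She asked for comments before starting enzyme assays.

First look at where the inhibitor goes in the resistant cells. Put each substitution at the native locus, so no wild-type target can recruit it, and count the fraction of independently marked division rings containing fluorescent inhibitor. If rings remain but the inhibitor is diffuse, recruitment has failed, provided the fusion is intact and similarly abundant. Her plates cannot exclude this, because a weak full-length signal can look unchanged even when recruitment is essentially gone. Why this happens, and how often, is unknown.

She should then use truncations and domain swaps to seek a stable segment that localizes alone. The membrane anchor may qualify even if it localizes faintly and inhibits nothing. She should repeat the two-hybrid test with that segment beside the full-length protein, then confirm by co-immunoprecipitation in Bacillus, normalized to wild type across biological replicates.

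The hyperactivity claim should wait. Lost localization, reduced segment binding and normal length without inhibitor would support impaired recruitment. Retained recruitment or short cells would justify investigating tolerance or activation.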